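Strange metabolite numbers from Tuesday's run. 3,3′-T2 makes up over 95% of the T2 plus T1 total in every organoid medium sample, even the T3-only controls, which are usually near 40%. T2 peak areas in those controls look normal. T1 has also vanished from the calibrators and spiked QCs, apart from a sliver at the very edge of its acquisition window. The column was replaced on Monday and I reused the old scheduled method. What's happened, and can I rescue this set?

The new column has almost certainly shifted T1 outside its scheduled window. Its loss from calibrators and QCs makes this an analytical problem, and with T1 missing from the denominator, T2 approaches 100%. Reintegration cannot recover signal that was never acquired, but reinjection should rescue the set.

1. Keep the remaining extracts and medium frozen and dark.
2. Inject a mixed standard with scheduling off. A full-sized T1 peak at a new retention time confirms the diagnosis. If it is still small or misshapen, check the column specification, fittings and equilibration, and try a fresh standard.
3. Once retention is stable over three injections, recentre every window, including those for internal standards, allowing about a minute either side. Check that the T2 isomers, and T3 and reverse T3, still separate.
4. Reinject the whole set with its calibrators and stored QCs, which will help reveal degradation. The T3-only controls should return to around 40%.
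5. If the extracts are used up or the QCs fail, re-extract retained medium.

If nothing remains, Tuesday's T2 concentrations are still reportable provided their peaks were fully captured and their QCs passed. Record T1 as not measured and omit the percentage, since the sliver cannot be quantified. In future, run one unscheduled standard after every column change.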